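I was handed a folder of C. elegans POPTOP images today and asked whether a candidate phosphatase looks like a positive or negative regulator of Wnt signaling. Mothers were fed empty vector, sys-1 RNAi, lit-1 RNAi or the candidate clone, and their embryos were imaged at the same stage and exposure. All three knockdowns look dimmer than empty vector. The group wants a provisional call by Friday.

My first question is whether brightness runs in the expected direction. I would distrust it in the L4 uterus or spermatheca, where this multicopy reporter can increase along with nuclear POP-1 and loss of the activator LIT-1 gives two to three times the signal. There I would need POP-1 localization and a fate readout before suggesting any role.

These are embryos, though, and maternal lit-1 RNAi is expected to dim them partly. Experience varies among labs, so the direction needs checking in one's own material. This folder already contains that check, because reducing either LIT-1 or SYS-1 lowers the signal. The reversal is absent here, and I can use the ordinary reading.

I will outline the same region in each embryo, subtract background and divide by the empty-vector mean from the same session. Then I will compare the candidate's decrease with the variation among controls. If it clearly exceeds that variation, I will report the phosphatase on Friday as a candidate positive regulator in embryos.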